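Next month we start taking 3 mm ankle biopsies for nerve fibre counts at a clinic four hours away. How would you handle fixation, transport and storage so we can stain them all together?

I'd fix at the clinic, cryoprotect and freeze at your lab, then stain free-floating sections for PGP9.5 once collection is complete.

Take each biopsy 10 cm above the lateral malleolus, lifting it by the deep edge to spare the epidermis. Put it straight into about 2 mL of cold Zamboni's fixative for 12 to 24 hours at 4°C, keeping the duration consistent. Freshly made 2% paraformaldehyde-lysine-periodate also works, but Zamboni's keeps better at a remote clinic. Avoid routine formalin, which can make fibres look fragmented.

The journey counts towards fixation, so record collection times and send the tubes that day with refrigerated packs, protected from freezing. On completing fixation, rinse in phosphate buffer and leave overnight at 4°C in 20% glycerol in 0.1 M phosphate buffer for a sliding microtome, or 20 to 30% buffered sucrose for a cryostat. Give the clinic buffer and cryoprotectant too, so a missed courier doesn't mean overfixation.

Freeze the biopsies, in OCT if using a cryostat, and store tightly sealed at minus 80°C. Cut 50 µm sections perpendicular to the surface and stain at least three per biopsy. To spread the work, you can instead section on arrival and store in ethylene glycol antifreeze at minus 20°C.

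Before next month, put a practice sample through the whole process, including the journey.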